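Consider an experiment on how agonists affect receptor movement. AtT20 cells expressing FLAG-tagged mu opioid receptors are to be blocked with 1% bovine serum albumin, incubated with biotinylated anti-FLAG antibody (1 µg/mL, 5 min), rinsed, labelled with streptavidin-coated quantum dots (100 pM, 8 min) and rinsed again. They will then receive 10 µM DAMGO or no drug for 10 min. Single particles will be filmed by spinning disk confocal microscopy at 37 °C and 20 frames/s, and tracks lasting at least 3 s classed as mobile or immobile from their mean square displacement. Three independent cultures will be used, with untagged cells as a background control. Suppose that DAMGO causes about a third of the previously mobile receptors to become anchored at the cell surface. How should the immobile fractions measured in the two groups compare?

A track will score as immobile if its receptor is anchored, so the question is whether the label itself could stop receptors. A quantum dot is bulky, but the membrane is far more viscous than the medium and dominates the drag, so the dot has little effect on an exposed cell surface. Antibody and streptavidin can link receptors, but labelling is brief and sparse, and a linked pair still diffuses. Both groups are also labelled identically before treatment, so any immobilization by the probe enters a shared baseline. It would have to stop most receptors to conceal the drug effect, which is implausible under these conditions.

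If the untreated immobile fraction is f, anchoring a third of the remainder gives f + (1 − f)/3. For illustration, a baseline of 25% would become 50%, and one of 40% would become 60%. The DAMGO group should therefore show a clearly higher immobile fraction, exceeding the control by about a third of the control's mobile fraction.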